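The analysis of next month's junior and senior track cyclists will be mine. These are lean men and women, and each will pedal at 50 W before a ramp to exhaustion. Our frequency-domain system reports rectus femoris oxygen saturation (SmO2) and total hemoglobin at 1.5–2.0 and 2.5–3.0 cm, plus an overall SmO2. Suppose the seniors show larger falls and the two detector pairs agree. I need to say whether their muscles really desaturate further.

It would be easy to treat the matching pairs as proof that I'm seeing muscle alone. But in just this kind of test, the pairs give similar saturations and falls while riders with thicker fat show smaller overall falls. That holds even among athletes who typically have only about 5 mm there. Using several distances largely removes something thin that dims all detectors equally, whereas fat takes up part of the tissue both pairs sample.

Most likely it waters down the muscle's change similarly at both. Riders with more fat might also really desaturate less, owing to sex, fitness or the power they reach. I need their thicknesses on either account, so this is my plan.

First, I'll mark the probe site and measure its fat with skinfold calipers on every rider, including the visibly leanest.

Second, I'll keep the ramp identical and calculate each fall as overall SmO2 at 50 W minus overall SmO2 at exhaustion. I'll log sex and peak power alongside it.

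Third, I'll plot fall against thickness, with different symbols for juniors and seniors, looking within each sex and at similar fitness as far as numbers allow. I'll put a confidence interval on the slope, since a level line will only comfort me if the interval is narrow.

Fourth, I'll compare total hemoglobin, oxygenated plus deoxygenated, between the pairs. I expect roughly a sixth more at the longer one. That pair looks deeper, and muscle holds more hemoglobin than fat, so an excess would suggest layering without telling me whether or how much a fall is blunted.

Finally, if falls decrease with thickness, I'll first try comparing juniors and seniors matched for it, or include it as a covariate. I'll put the raw and adjusted group differences side by side and write my conclusion from both.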